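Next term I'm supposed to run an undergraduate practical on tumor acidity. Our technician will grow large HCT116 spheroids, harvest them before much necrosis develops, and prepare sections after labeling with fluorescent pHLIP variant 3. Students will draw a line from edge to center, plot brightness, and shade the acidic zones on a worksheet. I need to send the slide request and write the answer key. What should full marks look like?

If my key says "shade whatever glows," I'll be rewarding a mistake, because the rim glows nonspecifically. Nor should the model graph fade toward the center. It should show moderate brightness in the outermost 50 µm, a trough at 50-100 µm, and a far brighter core.

Students need a second slide to work out which signal means acid. I'll request one batch incubated for 24 hours with 2 µM pHLIP and another treated identically with K-pHLIP, which cannot insert into membranes. The technician should wash both twice in PBS, fix in 4% paraformaldehyde, embed in OCT, and cut 5 µm sections through the equator.

Each pair of students will keep gain and exposure fixed and put both traces on one graph. They should find similar rims, with core labeling only on the pHLIP slide. I won't ask for pH numbers, which would take a separate calibration.

Full marks go to those who shade the core, leave the rim blank, and explain that a region counts as acidic only when pHLIP labels it and the control doesn't.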